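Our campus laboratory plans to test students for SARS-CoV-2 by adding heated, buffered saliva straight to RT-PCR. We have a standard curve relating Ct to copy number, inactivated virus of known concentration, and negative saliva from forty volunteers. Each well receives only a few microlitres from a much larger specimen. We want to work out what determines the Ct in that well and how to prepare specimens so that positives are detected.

At full efficiency, N starting copies become N × 2^c after c cycles. The signal crosses a threshold T when Ct = log₂(T/N).

Crude saliva contributes interfering material as well as template. If the reaction behaves as though only a fraction f of the template were present, then Ct = log₂(T/(fN)). Subtracting gives:

delay = observed Ct − expected Ct = log₂(1/f)

Apparent fold loss is therefore 2^delay. A hundredfold loss costs nearly seven cycles, enough to turn a positive into a negative.

Mixing before transfer is meant to make N representative, but it also lifts particles that probably lower f. We therefore want mixing to end well before sampling, which gives the procedure:

1. Hold the saliva at 95 °C for 30 minutes, cool it capped, and mix with an equal volume of 2× TBE-Tween.
2. Allow at least five undisturbed minutes upright at room temperature. Centrifuging instead needs its own validation.
3. Add 5 µL of the upper liquid to 15 µL of master mix, avoiding the sediment.
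4. Fill further wells without agitation, and wait again if the sediment rises.

The algebra cannot prove that settling helps. Support comes from spiked SYBR Green reactions and laboratories' findings vary, so we must measure it. We fix the cutoff from our curve and detection limit and verify each primer set in saliva. We spike all forty salivas before processing at about 10⁶ genome copies per mL, without pooling, because f varies by donor. We then compare delays and detection rates in mixed and settled replicates.

Finally, f belongs to a particular target. Some settled specimens, however ordinary they look, lose viral signal while RNase P stays normal. A separately spiked aliquot probes the viral reaction itself. Dilution and extra heat do not reliably restore f, so a failed spike or a suspicious negative calls for extraction or a swab.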